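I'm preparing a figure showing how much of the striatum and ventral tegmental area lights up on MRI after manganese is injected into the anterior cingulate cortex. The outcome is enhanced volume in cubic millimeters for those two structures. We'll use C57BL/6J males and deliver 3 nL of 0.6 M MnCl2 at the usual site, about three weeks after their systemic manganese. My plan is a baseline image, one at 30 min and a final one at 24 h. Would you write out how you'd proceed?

I would keep your schedule. The question to ask of any such plan is whether something being measured will have faded by the next day. With this injection, intensity in the thalamic reticular nucleus and locus coeruleus falls between 6 h and 24 h, so a project on either would need both delayed scans. So would one with targets of unknown timing.

Your outcome is enhanced volume in the striatum and ventral tegmental area. In mice prepared as yours will be, both volumes are larger at 24 h than at 6 h. The conventional next-day image therefore shows more of what you want to draw.

1. Collect the baseline T1-weighted scan, and fix the acquisition settings for all later sessions.
2. Give the injection, note the time and take the 30 min scan. Check that the deposit lies at the intended cingulate site.
3. Bring each mouse back 24 h after its own injection for the final scan.
4. Register the images to a common anatomical reference and normalize their intensity. Inspect the alignment around the ventral tegmental area, where a small shift can affect much of the structure.
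5. Outline both structures on each side from an atlas, without looking at the enhancement.
6. Set your criterion for an enhanced voxel in advance, and apply it uniformly when comparing the 24 h images with the 30 min images. Use the same smoothing throughout.
7. Count the qualifying voxels inside each outline and multiply by the volume of one voxel. Report each side separately.

In the legend, give the threshold and say that the figure shows enhanced volume at 24 h. Volume and intensity are different measurements, so label any brightness values separately. You have no need of a 6 h session for this figure, and you can run the three scans as planned.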